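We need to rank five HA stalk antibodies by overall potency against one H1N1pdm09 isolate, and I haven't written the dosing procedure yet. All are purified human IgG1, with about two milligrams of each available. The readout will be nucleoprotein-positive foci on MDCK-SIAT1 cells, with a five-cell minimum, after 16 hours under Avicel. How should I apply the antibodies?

Your endpoint takes more than one round of replication to appear, so the dosing window decides which activities get counted. Inhibitors offered only at the outset are ranked on their early effects, however well they would have restrained what follows.

Here the early effect is blocking entry, and the later one is keeping an infected cell from becoming five, probably through binding to its newly made HA. Exposing only the inoculum can inflate a stalk antibody's EC50 around tenfold. That is known for just one antibody, and yours needn't shift equally, so you might pass over your best candidate.

Put every antibody in the overlay, since that can be where most of its measured potency arises. For the first ranking, preincubate too, adsorb for an hour at 37°C, and then apply 0.5% Avicel with matching final concentrations, over about eight threefold dilutions. Alongside, run triplicate overlay-only and washout series, and divide their EC50s by the continuous value. Wherever the overlay-only ratio is close to one, you can abandon preincubation for that antibody and keep only the overlay dose.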